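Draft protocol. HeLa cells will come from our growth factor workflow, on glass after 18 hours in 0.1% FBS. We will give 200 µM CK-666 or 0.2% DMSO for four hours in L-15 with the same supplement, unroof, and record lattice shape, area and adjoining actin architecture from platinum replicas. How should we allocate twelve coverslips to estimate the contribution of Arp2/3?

Comments. An inhibitor is standing in for absence of its target, and no replication corrects the underestimate if much activity survives. With CK-666, that happens in 2–10% serum, where abundant branched actin persists and Arp2/3 looks less important than it is. These cells, however, spend both the preceding night and the treatment in 0.1%, where this dose leaves only occasional small networks. The vehicle group shares that history, and actin is already being recorded. Dose as drafted, and spend the coverslips on replication.

1. Prepare three independent cultures, with two drug and two vehicle coverslips each.
2. Process each set together, and code the images.
3. Average within cells, and then within each culture's treatment groups.
4. Estimate the effect from the three paired differences.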